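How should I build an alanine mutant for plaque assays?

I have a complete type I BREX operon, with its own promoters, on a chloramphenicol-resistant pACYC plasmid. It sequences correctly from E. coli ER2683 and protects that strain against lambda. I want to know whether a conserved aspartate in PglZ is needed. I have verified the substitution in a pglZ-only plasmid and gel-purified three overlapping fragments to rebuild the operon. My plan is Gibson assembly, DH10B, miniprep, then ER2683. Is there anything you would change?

Best answer: Skip DH10B and transform the Gibson reaction straight into ER2683, where you know the operon stays intact and works.

A standard cloning strain can give you nothing but broken BREX operons. The likely reason is that the active system harms some hosts, so the cells that form colonies are those with defective copies. Moving such a plasmid into ER2683 afterwards will not repair it, and you could blame your aspartate for a loss of protection caused elsewhere.

Recover as usual and select on 25 µg/mL chloramphenicol. Sequence the whole plasmid from several colonies, since damage can lie far from pglZ and the junctions, and freeze correct clones in ER2683. Assay at least three biological replicates beside wild type, empty vector and a pglZ deletion. Fold protection is the titre on empty vector divided by the titre on the test strain.

The evidence for this host effect is narrow and the mechanism is untested, so assemble wild type in parallel. If both constructs return with assorted inactivating changes, switch hosts before picking more colonies.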